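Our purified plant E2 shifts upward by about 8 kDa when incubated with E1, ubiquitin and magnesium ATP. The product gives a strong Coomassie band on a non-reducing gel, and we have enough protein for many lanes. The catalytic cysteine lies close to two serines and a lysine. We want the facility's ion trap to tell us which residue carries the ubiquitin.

Identification needs only some modified peptide to survive. With abundant conjugate, diglycine on cysteine or serine can outlast boiling, SDS-PAGE and trypsin, so a lysine-only search may discard the answer.

1. Charge wild-type E2 and its active-site serine mutant for 30 minutes at 37 °C and pH 7.5, with and without ATP. These test both linkages, whose recovery is unmeasured.
2. Omit DTT and mercaptoethanol, which cleave thioesters, and iodoacetamide, whose double adduct mimics diglycine.
3. Denature scarce material in SDS at room temperature, because heat can remove ester-linked ubiquitin.
4. Digest the excised bands overnight with trypsin in 50 mM ammonium bicarbonate, then extract with 50% acetonitrile and 5% formic acid. Identical handling makes the standards informative.
5. Search for 114.0429 Da on lysine, cysteine, serine and threonine. Require accurate precursors, localising fragments and absence without ATP, to exclude false assignments.
6. If a site is missing, compare a 3-hour Arg-C Ultra and Lys-C digest at pH 5 and 37 °C on the standards. Mild acid protects esters, although the benefit for diglycine is untested.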